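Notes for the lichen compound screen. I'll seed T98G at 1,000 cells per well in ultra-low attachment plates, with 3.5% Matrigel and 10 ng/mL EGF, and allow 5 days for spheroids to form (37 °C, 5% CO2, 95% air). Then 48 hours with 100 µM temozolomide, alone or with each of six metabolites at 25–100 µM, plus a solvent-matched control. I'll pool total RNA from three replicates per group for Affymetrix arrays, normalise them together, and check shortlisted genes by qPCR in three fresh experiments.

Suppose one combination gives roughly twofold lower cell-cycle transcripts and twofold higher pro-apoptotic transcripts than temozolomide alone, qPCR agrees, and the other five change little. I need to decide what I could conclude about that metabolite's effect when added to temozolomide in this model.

Pooling leaves one array per group, with no estimate of biological variation, and screening many genes across six combinations will throw up some chance twofold changes. That would matter if the arrays were my only evidence. Here they only supply a shortlist, and chance hits would be unlikely to recur in the same direction in three fresh qPCR experiments. The groups share the same Matrigel, EGF and temozolomide exposure, and the five largely inactive combinations argue against a general effect of adding a compound or its solvent.

The comparison with temozolomide alone directly measures what adding the metabolite does. Whether it would act similarly by itself is a separate question, and transcripts do not measure cell death.

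I could therefore conclude that, at the tested concentration, adding this metabolite to 100 µM temozolomide for 48 hours reproducibly lowers the confirmed cell-cycle transcripts and raises the confirmed pro-apoptotic transcripts about twofold in T98G spheroids. That is consistent with a shift towards growth arrest and apoptosis, and makes it the candidate to take into viability and caspase assays.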